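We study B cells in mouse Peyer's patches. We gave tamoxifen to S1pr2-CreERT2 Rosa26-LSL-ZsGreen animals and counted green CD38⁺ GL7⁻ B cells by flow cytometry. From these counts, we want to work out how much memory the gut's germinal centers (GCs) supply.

The driver marks both GC cells and activated cells that become memory directly, so your count is G + D, the sum of both routes. After immunization, D can roughly equal G, even with late tamoxifen. Excluding IgM discards genuine G, while antigen bait can favor D.

GC cells divide extensively, however. Add doxycycline-repressible H2B-mCherry and start doxycycline three days before tamoxifen. After n divisions, 1/2ⁿ of the signal remains. Count green memory cells at or below one-sixteenth of follicular brightness as predominantly G.

Results vary among laboratories, and gut proportions may differ, so confirm that dim cells carry more somatic mutations.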